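Use this method to classify a missense allele of a signal-controlled transcription factor. Recessiveness, transgene rescue and poor survival after RNAi can make a gain of function look like a loss. In C. elegans, the P58S allele of atf-7 is recessive and partly rescuable, and it impairs survival on Pseudomonas aeruginosa, as does RNAi in wild type. Yet it lowers basal target expression about as much as deleting the upstream kinase, PMK-1. Nulls survive better than this mutant and have roughly normal basal expression, but no induction.

The mutant protein actively holds expression down, as wild-type ATF-7 does without the kinase. Phosphorylation probably switches the factor from repressor to activator, and the mutant probably escapes that modification.

Knock the gene down in both mutant and wild type, with empty-vector controls, and score a target reporter and survival separately. In worms, one way is to feed RNAi bacteria to L4 animals and score their progeny. Reversion shows that the mutant product causes the defect. With P58S, expect the reporter to recover and survival to improve only partly. If nothing changes, verify the knockdown.

Compare the missense homozygote and the missense/null heterozygote with the null homozygote, including wild type and each allele over wild type as controls. A simple loss of function should be no worse than the null. Use two independent nulls. If knockdown restores the reporter, one way to obtain a null is to mutagenize the mutant and screen for restored reporter expression, allowing roughly 20,000 haploid genomes for an intragenic suppressor.

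Measure endogenous targets in nulls and wild type, with and without the stimulus. One setup exposes L4 worms to the pathogen for 4 hours at 25°C, with E. coli plates in parallel. Lost induction shows a positive role, but normal basal expression does not exclude repression. To test for repression, combine the null with an upstream kinase null and look for restored basal expression. Confirm that adding back the wild-type factor reverses any suppression.

The misleading pattern is established for this one allele, and the null's survival defect depends on the challenge. It is clear on P. aeruginosa, weak on Serratia marcescens and absent on Enterococcus faecalis or arsenite. For other factors, include the inexpensive knockdown anyway, and see its result before investing in a screen.

Loss of function is the right reading when the allele is no worse than the null and verified knockdown does not revert it. By default, leave a recessive missense allele unclassified until you have knocked it down and compared it with a null.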